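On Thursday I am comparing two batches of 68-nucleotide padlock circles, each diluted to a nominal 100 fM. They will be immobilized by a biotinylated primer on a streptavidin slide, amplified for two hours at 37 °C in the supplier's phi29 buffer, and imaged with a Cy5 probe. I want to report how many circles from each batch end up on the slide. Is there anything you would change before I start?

Yes, replace 15 µl of the water in every 50 µl amplification with 50% PEG 4000, making 15%. Without it, the products creep over the coated glass into faint, many-peaked forms that your software will drop or subdivide. With it, you get close to one round, bright spot per immobilized circle, which is the number you want. Don't substitute compaction oligonucleotides, as they yield many times fewer spots. This level was optimized on a single surface, so use spare wells to compare count, brightness and shape at 0, 10, 15 and 20%.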